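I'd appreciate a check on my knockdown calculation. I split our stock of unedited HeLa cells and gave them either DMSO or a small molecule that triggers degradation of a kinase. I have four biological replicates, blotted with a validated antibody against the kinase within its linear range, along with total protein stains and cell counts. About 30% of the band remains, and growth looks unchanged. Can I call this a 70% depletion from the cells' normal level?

Yes. An untreated control can misrepresent normal expression when a tag, ribozyme or promoter has been inserted at the gene, because the insertion may change expression before treatment begins. Such a line has to be compared with its parent. Your cells are unedited and the compound acts on their own kinase, so the DMSO wells already supply the right reference.

Go ahead with the standard calculation. Subtract background from each band and divide by the total protein in its lane. Within each replicate, divide the treated value by the DMSO value to obtain the remaining fraction, r. Depletion is 100 × (1 − r) percent, which is 70% when r is 0.3. Report the mean and confidence interval across the four replicates, together with the dose and exposure time.

Compare cell counts between those same two groups. If they agree, say that this degree of depletion had no detectable effect on growth over the period observed. Stop short of calling the kinase dispensable, since what remains may be enough to do its job.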